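Dear colleague,

It's tempting to read a weak vesicle fusion signal as a failed experiment, and the strong one obtained by swapping the fluorescent probes between populations as the fix. But neither arrangement is necessarily right, since dyes may move without fusion. Each can replicate well, and only their disagreement reveals how little is known.

That brings me to your plan.

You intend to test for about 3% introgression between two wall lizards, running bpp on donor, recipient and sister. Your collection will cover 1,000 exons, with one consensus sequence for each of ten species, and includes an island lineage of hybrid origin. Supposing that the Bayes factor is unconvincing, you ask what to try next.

You will be tempted to change the setup until it convinces. Each species set is a probe arrangement, with tidy intervals that ignore the alternatives. Stop at the first success and you may publish an artefact; stop at the first failure and you may bury a real event. Unlike the probe swap, your check needs more than two arrangements.

With single sequences, even decisive verdicts on weak introgression can turn on which species and which other events you include, although this rests on one known example. Start all ten species, then try further triplets and sets of five containing the island lineage and its parents. Fit the larger sets with and without the hybrid origin, and show me every result. If they conflict, report the event as unresolved. Phased sequences and more recipient individuals would be my next, untested, resort.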